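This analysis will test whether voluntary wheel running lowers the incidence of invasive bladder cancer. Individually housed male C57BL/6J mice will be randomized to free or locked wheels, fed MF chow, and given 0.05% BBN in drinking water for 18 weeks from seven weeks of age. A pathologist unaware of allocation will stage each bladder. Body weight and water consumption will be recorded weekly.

Bladder histology will supply the primary endpoint. It would miss most cancers in Japan SLC BALB/c females on this chow, whose tumors arise mainly in the renal pelvis or ureter. C57BL/6J males develop their tumors in the bladder over this period, so routine necropsy suffices for the upper tract.

Early deaths will be included, with unreadable bladders counted first as negative and then as positive. Water consumption will be summarized to check that exposure was comparable. We will compare invasive bladder cancer incidence by Fisher's exact test and report the risk difference with its 95% confidence interval.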